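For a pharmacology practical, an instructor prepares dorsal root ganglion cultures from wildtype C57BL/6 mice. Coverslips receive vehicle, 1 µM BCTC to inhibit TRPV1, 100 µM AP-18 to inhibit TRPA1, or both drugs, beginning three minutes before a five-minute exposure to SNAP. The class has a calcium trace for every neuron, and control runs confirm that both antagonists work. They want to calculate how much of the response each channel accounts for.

Subtract each antagonist's response rate from the vehicle rate, treating fast and slow responses separately. The justification follows from how the counts arise.

A neuron is counted when its calcium signal rises above background. Calculate each cell's peak fold change, plot the histogram, and put the cutoff in the first trough beyond the background peak. Divide responders at an onset of about one minute, checking that boundary against the recorded latencies.

For either onset class, write the vehicle rate as P = b + V + A. Here b is background, and V and A are the fractions responding through TRPV1 and TRPA1. If removing one contribution leaves the other about the same, then:

P(BCTC) ≈ b + A

P(AP-18) ≈ b + V

P(both) ≈ b

It follows that V ≈ P − P(BCTC) and A ≈ P − P(AP-18).

That condition can fail in neurons genetically lacking TRPV1. Their TRPA1 response to SNAP may nearly disappear even though mustard oil still works, perhaps because ongoing TRPV1 activity maintains TRPA1. Subtraction would then credit A to the wrong channel. Such a collapse is not seen with every agonist, and lidocaine and hemin still activate many of those cells.

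These cultures, however, are wildtype, and TRPV1 was available until three minutes before the stimulus. Such brief inhibition largely spares the slow component, so ordinary subtraction stands and no rescue experiment is called for.

Calculate the differences within each culture preparation, then average across preparations and report their spread. Compare amplitudes too, since a response can shrink and still cross the cutoff. Expect V mainly in the fast class and A mainly in the slow class. Findings on the interplay of these channels vary among laboratories, so have the class check that b + V + A approximately recovers the vehicle rate, then report the shares.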